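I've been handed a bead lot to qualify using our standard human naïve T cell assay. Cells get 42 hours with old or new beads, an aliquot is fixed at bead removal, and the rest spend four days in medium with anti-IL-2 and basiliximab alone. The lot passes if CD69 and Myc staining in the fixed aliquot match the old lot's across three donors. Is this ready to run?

Part of this protocol leaves cells for days without a survival signal, which spoils any estimate that depends on those remaining. When the goal is a late division plateau, blockade alone loses too many cells, and about 30 U/mL IL-2 belongs in with the antibodies, preserving them without extending division.

My replated cells may well die too. But acceptance rests entirely on an aliquot fixed before blockade begins, and nothing that happens afterward in the wells can change its staining.

I'll run the protocol as written, with both lots at one bead per cell, and compare the fixed samples within each donor.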